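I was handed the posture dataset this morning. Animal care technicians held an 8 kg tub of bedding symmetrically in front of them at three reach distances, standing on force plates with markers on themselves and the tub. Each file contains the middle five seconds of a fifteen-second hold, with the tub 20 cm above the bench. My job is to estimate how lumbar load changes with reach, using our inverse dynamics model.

The standard move is to split the tub's weight and inertial force between the hands, which goes wrong whenever a bench bears part of the load. In a full lift, that affects the opening and closing quarters. Spinal peaks there tend to be overstated, by up to around 25%, and displaced towards pickup or placement. I would want measured hand forces or the maximum pelvis residual before believing them, as a phase average could look fine regardless.

Is the bench bearing anything here? No, the tub is 20 cm above it in every frame. The ends of my files are simply more holding, so I have no reason to treat them differently.

I'll therefore use F = −(m/2)(a − g) per hand, where m is 8 kg, a is tub acceleration and g is the gravity vector. With the tub nearly still, each hand gets about 39 N downwards. Then I'll compare L5/S1 loads across reaches using all five seconds.

Reports on this approximation aren't uniform, so I'll do my normal check that the vertical pelvis residual stays under 5% of net external force, comparing peak with peak and root-mean-square with root-mean-square.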